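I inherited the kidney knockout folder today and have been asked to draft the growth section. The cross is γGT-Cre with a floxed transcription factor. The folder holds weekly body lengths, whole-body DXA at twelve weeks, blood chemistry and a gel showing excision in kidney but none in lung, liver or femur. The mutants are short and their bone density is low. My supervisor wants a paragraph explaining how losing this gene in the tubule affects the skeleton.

Gels like this come about because someone collects the soft organs and takes one convenient bone to represent the rest. But a femur derives from lateral plate mesoderm, while vertebrae derive from somites and the cord from neural tube. γGT-Cre can leave the femur untouched and still recombine in spine. My lengths are largely measurements of spine, and the DXA totals include it too.

I therefore need excision PCR on vertebrae and cord from several mutants, beside kidney, femur and an ear sample to catch germline deletion. I also need spinal radiographs and newborn tail scores, counted by genotype. I will include normal-looking mice, since wedging or fusion can be hidden.

Meanwhile, I can extract limb values from the scans and compare them with the blood chemistry. If the spine is positive, any systemic argument must rest on those, and I will flag length and whole-body density as potentially confounded. A band alone would not prove local harm, and little is known across different genes. For now, my draft will list the four tissues tested and say that spinal deletion remains possible.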